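When does a poor performance reflect the preparation? Mice of the C57BL/6J strain acquire a fear more easily after seeing others conditioned to it. Observers housed alone from the day before watching learn less well, although their training is identical. The reason is unknown.

A yeast promoter, ADH2, works strongly in cells raised on ethanol. In minimal-medium cultures that turn to ethanol after using up their glucose, it is feeble, perhaps because they can make little protein by then. The two cases share no known mechanism, but in each the route to the test affects the score.

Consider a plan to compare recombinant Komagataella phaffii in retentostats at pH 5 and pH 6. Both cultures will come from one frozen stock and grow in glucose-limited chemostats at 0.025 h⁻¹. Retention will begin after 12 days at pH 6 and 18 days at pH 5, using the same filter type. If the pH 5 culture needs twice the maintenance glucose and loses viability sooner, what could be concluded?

The treatments differ in their run-up as well as in the variable of interest, and a state acquired beforehand can persist throughout a measurement. The chemostat stands where housing or earlier growth stood, and maintenance is the score. It would be tempting to conclude that acidity is expensive, but that cost could be overstated or wholly imaginary.

Chemostat duration alone can produce this result. At this rate, extending it from 12 to 18 days can nearly double maintenance and depress viability and biomass yield, even though both times exceed five volume changes. The effect is unexplained and documented for only one strain, so it cannot simply be subtracted. Report the runs separately, with the effect of pH unresolved. Then repeat both conditions in replicate, confirming steady state and switching at about seven volume changes, or 280 hours.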